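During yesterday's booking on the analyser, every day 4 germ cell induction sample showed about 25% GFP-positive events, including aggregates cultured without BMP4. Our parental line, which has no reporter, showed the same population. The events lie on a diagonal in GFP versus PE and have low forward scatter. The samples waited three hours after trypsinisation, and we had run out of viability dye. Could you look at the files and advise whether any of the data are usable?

I don't have the files here, but from your description the 25% is almost certainly autofluorescence from dead or dying cells. The parental line cannot express GFP, the diagonal indicates broad-spectrum fluorescence, and low forward scatter fits cells deteriorating during a three-hour wait. Please don't report that figure as induction efficiency, although some data may be recoverable.

To find out, backgate the diagonal population onto FSC/SSC in the parental sample, draw an intact-cell gate that excludes it, and select singlets on FSC-A versus FSC-H. Then plot GFP against PE, using identical compensation throughout. Real GFP cells should lie off the diagonal, bright in GFP with relatively little PE. Draw a polygon there containing no more than about 0.1% of parental cells, and apply it unchanged to every sample.

If a distinct population remains in the reporter samples and is absent from the parental line, you have usable qualitative evidence of induction. It should be reduced without BMP4 unless your preinduction included BMP4, in which case those aggregates may induce well too. Treat the percentages as provisional, because scatter misses some dead cells and germ cells may have survived differently from their neighbours. If nothing separates, the run is inconclusive, since dim GFP could be hidden and dying cells lose it. Either way, I would repeat it for quantitative results.

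Next time, dissociate just before the booking, use the shortest trypsinisation that works and quench promptly. Strain the cells into cold PBS with 2% FBS and run within an hour. If the analyser is delayed, leave the aggregates intact in the incubator. Add DAPI at 0.1 to 1 µg/ml shortly before acquisition (your microscopy stock will do), or borrow 7-AAD if there is no violet or UV laser. Bring induced parental aggregates again, plus a partly heat-killed sample and GFP-positive cells for setting gates.

Check any remaining aggregates under a fluorescence microscope beside parental ones, and fix a few for SOX17/TFAP2C staining. That could tell you whether this induction worked regardless of the flow data.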